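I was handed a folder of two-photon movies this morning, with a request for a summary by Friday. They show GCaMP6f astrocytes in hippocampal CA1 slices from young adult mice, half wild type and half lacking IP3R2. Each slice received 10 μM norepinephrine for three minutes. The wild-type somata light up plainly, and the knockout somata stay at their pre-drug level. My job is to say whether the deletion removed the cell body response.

Could a simple tally mislead me? It could in the ventral tegmental area, where knockout somata may keep a low plateau and still count as responders. Findings there are mixed even for wild types, so I would verify those locally and then compare size and shape. But these movies are from CA1, where losing IP3R2 largely silences somata, and our controls clearly respond. I will count cells rising four standard deviations above their pre-drug mean, compare the fractions by mouse, and read a loss of responders in the ordinary way.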